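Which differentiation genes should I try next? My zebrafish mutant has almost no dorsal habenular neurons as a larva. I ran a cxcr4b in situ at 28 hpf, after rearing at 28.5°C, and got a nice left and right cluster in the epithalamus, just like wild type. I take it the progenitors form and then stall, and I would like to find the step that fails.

Best answer: Hold off on new probes, because you haven't yet shown that the progenitors exist. Those clusters are most likely projection neurons of the pineal, another source of cxcr4b. Even wild types that young have little or no habenular label, just a few cells on the left, so your mutant could lack every progenitor and still match them.

Split a clutch. Stain half for cxcr4b at around 36 hpf, using a fluorescent in situ plus HuC/D and a nuclear dye. In dorsal confocal slices, draw round the pineal and judge the habenula on each side separately. Stain the other half for brn3a at 48 hpf, leaving tectal signal out of your score.

The ages aren't firmly established, so trust an absence only if practically all siblings at the same stage are positive, and the mutant's retina (cxcr4b) and tectum (brn3a) have stained.

Normal cxcr4b followed by reduced brn3a would back your stalling idea. If both are missing, look earlier, with extra stages and a cell death assay to test for late or dying progenitors.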